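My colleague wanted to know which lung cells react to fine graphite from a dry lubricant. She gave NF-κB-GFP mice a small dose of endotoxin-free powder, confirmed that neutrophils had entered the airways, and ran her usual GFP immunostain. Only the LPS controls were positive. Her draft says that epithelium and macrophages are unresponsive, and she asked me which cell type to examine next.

Staining appears only where enough GFP accumulates to exceed background, and mild sterile irritation may induce chemokines without getting any cell that far. Her LPS controls demonstrate detection of strong activation alone, so both exclusions should be withdrawn. I advised purifying type II cells and neutrophil-free macrophages at early and peak times, then measuring Cxcl1, Cxcl5, Tnf and Nfkbiz by qPCR. After reference-gene normalization, any population with several targets reproducibly above its vehicle counterpart is a responder. That finding would stand even with every graphite slide still blank.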